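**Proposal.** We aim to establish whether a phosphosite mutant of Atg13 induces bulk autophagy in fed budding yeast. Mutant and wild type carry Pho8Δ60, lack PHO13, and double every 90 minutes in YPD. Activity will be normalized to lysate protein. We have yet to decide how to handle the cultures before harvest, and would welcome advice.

**Review.** Interference from the other alkaline phosphatase, Pho13, is the usual concern, but its gene is deleted. More important is that an accumulated amount will represent a rate, although amounts also reflect how long material stays. In fly chromatin, the supposed turnover marker H3.3 can peak where exchange is slow, possibly because it lingers. Your reporter faces the reverse, as rapid growth keeps diluting it, so you could miss real induction.

An active mutant can indeed match wild type in YPD, probably for that reason, even with identical growth and a successful starvation control. Split log-phase cultures at OD600 0.3, and give one portion 200 mM hydroxyurea, which stops division without inhibiting TORC1. Compare the treated strains after four and eight hours, requiring that wild type remain at baseline.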